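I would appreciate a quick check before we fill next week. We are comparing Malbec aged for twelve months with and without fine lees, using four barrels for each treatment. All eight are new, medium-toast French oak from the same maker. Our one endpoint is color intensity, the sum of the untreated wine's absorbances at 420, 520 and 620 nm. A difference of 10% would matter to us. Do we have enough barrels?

Yes, four per treatment should be enough. Barrel counts become troublesome when the endpoint is total anthocyanins by sulfite bleaching. In a well-polymerized wine, that assay subtracts one reading from another of similar size, and the coefficient of variation (CV) among barrels can climb to 30–50%. You are adding direct absorbances, so there is no small remainder to magnify the scatter. A CV around 3% is a reasonable starting assumption.

The usual calculation for two groups, at 80% power and 5% significance, is n = 2 × (2.8 × CV/d)² per group. With a CV of 3 and a difference d of 10, this rounds up to two. The approximation runs low at such small counts, but four leaves room for that.

Assign the treatments to barrels at random and fill as planned. After a year, clarify and read each barrel's sample separately, average its repeat readings, and compare the two sets of four values with a two-sample t test. Give the difference with its 95% interval, and include each group's observed CV, since your wine may differ from the starting assumption.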